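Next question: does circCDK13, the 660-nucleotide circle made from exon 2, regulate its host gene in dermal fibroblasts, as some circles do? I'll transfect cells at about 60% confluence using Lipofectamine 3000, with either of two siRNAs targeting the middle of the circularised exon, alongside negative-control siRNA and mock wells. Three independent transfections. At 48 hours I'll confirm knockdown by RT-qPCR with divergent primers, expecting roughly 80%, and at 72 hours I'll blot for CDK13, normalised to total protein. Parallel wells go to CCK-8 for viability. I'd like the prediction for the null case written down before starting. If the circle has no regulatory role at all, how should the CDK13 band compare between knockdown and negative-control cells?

Let's draw the two RNAs side by side. Standard siRNA design was developed for linear messages, where we can target almost anywhere because the sequence belongs to one gene and we want all its products silenced. It relies on the target sequence being absent from anything we want to preserve. Here, the middle of exon 2 is present in both the circle and the CDK13 mRNA. Only the back-splice junction is unique to the circle.

Both siRNAs will therefore cut the mRNA directly. Could that effect be small enough to ignore? The mRNA is cytoplasmic and carries a perfect match, so an siRNA removing 80% of the circle should remove a broadly similar share of it. The protein would have to be very long-lived to conceal that at 72 hours, especially in dividing cells.

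Our controls won't expose the problem. Divergent primers see only the circle, the two siRNAs will agree because both hit the mRNA, and CCK-8 cannot tell us which RNA caused any change.

So our null prediction is a clearly weaker CDK13 band with both siRNAs, at roughly 20–50% of the negative control depending on protein turnover, while mock and negative control should match. That would look like positive regulation by the circle even though it has no such role.

We should instead use two siRNAs spanning the back-splice junction, with too little match on either side to silence the linear transcript, and measure linear mRNA with primers outside exon 2. With that design, the null predicts an unchanged band.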